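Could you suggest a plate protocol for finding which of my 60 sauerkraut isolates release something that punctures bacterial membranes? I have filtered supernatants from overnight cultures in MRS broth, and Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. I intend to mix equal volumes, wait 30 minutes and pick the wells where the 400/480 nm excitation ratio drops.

Adjust the supernatants to pH 6.2 with NaOH before mixing. Acidic, lactate-rich broth can dim pHluorin2 and erase both excitation peaks despite your MES, so the ratio could create false hits or hide real ones.

Then add a 440 nm excitation reading, keeping emission at 520 nm. Trust a ratio only when F440 is below (F400 + F480)/2, which confirms the trough between the peaks. Cells permeabilized at pH 6.2 keep that trough. Check apparent negatives too, and treat any failing well as invalid: check its pH and retest.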